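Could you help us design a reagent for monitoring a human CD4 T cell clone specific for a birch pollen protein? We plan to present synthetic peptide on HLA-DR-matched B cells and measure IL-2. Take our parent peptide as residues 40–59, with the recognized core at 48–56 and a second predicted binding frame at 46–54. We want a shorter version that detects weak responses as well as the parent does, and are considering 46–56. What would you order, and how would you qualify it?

Begin the peptide at residue 44, keeping four native residues ahead of the core. With P1 at 48, that is 48 − 4, the P-4 position.

Your proposed start is P-2, which preserves the conventional backbone contacts but can still discard useful flank. For ovalbumin 323–339 presented by mouse I-Ad to the DO11.10 hybridoma, that cut costs about sevenfold in potency and a third of the maximal IL-2, while a native P-4 start retains everything. The benefit is unproven for HLA-DR, and native flanks don't improve potency in every epitope, so this is a starting design to check on your clone.

1. Order 44–56 with a C-terminal amide as your lead candidate. Keep the core native, because substitutions intended to improve anchoring can weaken recognition.
2. Use the real residues at 44 and 45. In the ovalbumin system, glycines in those flank positions leave potency three- to fourfold short.
3. Retain residue 46, although it would anchor the second frame. A predicted overlap isn't enough reason to change it. Disrupt that frame only if it demonstrably masks your epitope or you later need a single register.
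4. If you still want the 11-residue version, order 46–56 with the same amide and the same N-terminal chemistry, so that only the flank differs.
5. Make stocks by net peptide content. Titrate the candidates and the 40–59 parent together in threefold molar steps from baseline to plateau, using the same cell preparations and including wells without peptide.
6. Fit the half-maximal concentration and maximal IL-2 separately, over independent runs. A single high dose can hide the loss of sensitivity you most need to avoid.
7. Confirm that 44–56 matches the parent, which also checks your C-terminal cut. If it falls short, use the parent while you revisit the ends.

Adopt 46–56 only if it equals or beats 44–56 on both measures. Otherwise, keep the native flank from residue 44.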